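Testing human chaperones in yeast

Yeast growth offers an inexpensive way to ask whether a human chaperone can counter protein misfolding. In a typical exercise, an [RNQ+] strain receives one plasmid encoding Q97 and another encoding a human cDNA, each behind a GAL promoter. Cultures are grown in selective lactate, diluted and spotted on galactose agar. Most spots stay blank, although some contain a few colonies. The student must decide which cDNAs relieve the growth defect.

Grow part of each culture overnight in selective 2% galactose before spotting, including empty-vector and Hsp104 controls. Equalize densities, spot tenfold dilutions, and look for uniform growth on galactose while empty vector stays inhibited. Q97 aggregates within hours, before a co-induced chaperone can do much, so even Hsp104 may give only scattered colonies straight from lactate. Count those colonies too. A recurring excess over empty vector supports suppression, probably through gradual loss of Rnq1 prion seeds. Evidence is limited to a few yeast genes, so compare both routes for human cDNAs.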